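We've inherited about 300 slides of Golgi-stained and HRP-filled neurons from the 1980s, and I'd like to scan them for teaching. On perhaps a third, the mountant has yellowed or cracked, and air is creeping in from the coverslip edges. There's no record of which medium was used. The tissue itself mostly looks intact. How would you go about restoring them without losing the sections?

Scan everything first, then remount only slides where cracks or air obscure or threaten the tissue. Yellowing alone usually disappears with white balancing. The medium is probably DPX, Permount or Canada balsam, all of which dissolve in xylene.

1. Photograph the labels, number the slides with a diamond pen, and choose a few expendable examples of each stain.
2. In a fume hood, test a chip of edge mountant in xylene and another in warm water. Softening in water suggests an aqueous medium, which needs soaking in water and an aqueous remount. If neither works, suspect epoxy and leave the sections embedded.
3. For minor edge gaps, wick in thinned compatible mountant. This is often all that's needed.
4. For badly cracked resin, soak slides flat in xylene in a covered glass dish until the coverslip slips off. Expect one to three days, or over a week for thick Golgi mounts. Never lever it, and use one dish per slide so floating sections keep their identity.
5. Rinse in two changes of fresh xylene and remount without letting the tissue dry. Lift loose sections with a spatula and soft brush, as they'll be brittle.
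6. Use generous mountant, with spacers for thick sections. Dry flat in the dark for two to four weeks, topping up the edges, before they go into a scanner.

Golgi deposits can deteriorate after remounting, so keep them away from water and alcohols, and watch your trial slides for a month before doing the rest. Some were deliberately mounted without coverslips and should stay that way. HRP developed with DAB is robust, but TMB product is much less stable, so leave suspected TMB slides alone.

For irreplaceable slides, a compatible liquid wicked under the coverslip, such as xylene for resin, can hide cracks long enough to photograph them. Collect z-stacks at 1 to 2 µm steps so students can follow dendrites through the section.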